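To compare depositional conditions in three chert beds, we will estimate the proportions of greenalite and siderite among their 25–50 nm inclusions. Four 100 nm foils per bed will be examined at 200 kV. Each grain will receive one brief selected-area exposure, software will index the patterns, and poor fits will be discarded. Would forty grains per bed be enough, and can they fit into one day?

The count depends on which grains survive your filter, and all are being measured through a thicker body of other crystalline material. In that geometry the surroundings supply most of the signal, and scattering by both lattices in turn adds spurious reflections. Quartz will therefore spoil many fits, probably most often for the smallest grains. If the two minerals differ in size, your proportions could be biased however many you count.

Please budget for removing the quartz reflections first. In such foils at 200–300 kV, the beam amorphizes quartz sooner than greenalite or siderite. The reason is unknown and there are no measured dose thresholds, so the schedule needs a pilot. On expendable grains, illuminate the full selected area at imaging intensity, checking periodically until quartz gives only a diffuse ring near 4 Å and its double diffraction has gone. Note flux multiplied by time. Set your daily quota from that exposure, plus the time to tilt plates edge-on, since each greenalite count needs both the 7.2 Å basal spacing and the roughly 23 Å superlattice.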